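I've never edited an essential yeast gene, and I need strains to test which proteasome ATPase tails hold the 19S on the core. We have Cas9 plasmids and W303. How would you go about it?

I'd delete the last three residues of each ATPase at its own locus. Start with Rpt2, Rpt3 and Rpt5, where this removes the whole HbYX docking motif and gives viable haploids with enough 26S to assay. Removing just one residue can hide a tail's contribution, particularly Rpt2's. Then make the other three, where the best deletion length is less certain.

Choose a guide cutting within about 15 bp of the stop codon. Design a donor with 45 to 60 bp arms that removes the last three sense codons and destroys the guide site without other coding changes. Transform about 300 ng of plasmid with 1 µg of donor, alongside a no-donor control, which should give far fewer colonies. Sequence six colonies, lose the plasmid and keep two isolates. If an edit won't come through, make it in a diploid and dissect tetrads.

Compare capped and free core on native gels with ATP, also blotting for base intermediates, since tail mutations can impair 19S assembly.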